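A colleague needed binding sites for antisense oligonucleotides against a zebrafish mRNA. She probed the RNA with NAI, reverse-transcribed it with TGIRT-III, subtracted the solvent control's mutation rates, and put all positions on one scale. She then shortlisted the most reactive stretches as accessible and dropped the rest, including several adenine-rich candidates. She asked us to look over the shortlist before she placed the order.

With NAI and TGIRT-III, adenine can gain fewer mutations than any other base, despite its strong response in other SHAPE protocols. Her shared scale may therefore have rejected open sites because of their composition. Before ordering, she should rank the candidates again with adenines excluded and reconsider any that rise. Support for this bias is limited to one protocol, so she should also compare the four bases at known accessible, unpaired ribosomal RNA positions probed the same way. No site should be dismissed as paired merely because its adenines are quiet.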